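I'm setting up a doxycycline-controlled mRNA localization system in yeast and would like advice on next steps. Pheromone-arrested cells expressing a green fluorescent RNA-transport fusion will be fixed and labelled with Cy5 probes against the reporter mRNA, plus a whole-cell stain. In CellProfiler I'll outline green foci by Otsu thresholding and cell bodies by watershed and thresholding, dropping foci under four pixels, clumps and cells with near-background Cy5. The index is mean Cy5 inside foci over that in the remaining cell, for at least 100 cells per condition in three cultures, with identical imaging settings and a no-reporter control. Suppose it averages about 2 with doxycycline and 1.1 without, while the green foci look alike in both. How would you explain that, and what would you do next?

Your index compares two regions of the same cell, so uniform differences in staining or illumination cancel. What needs thought is whether anything else differs between treatments. Outlining is one candidate, since Otsu thresholds adapt to each image, and oversized foci or cell masks that include empty space would change the ratio. However, the foci are drawn from the green channel, independently of Cy5, and look alike in both conditions. Boundary errors should therefore be similar, and loose focus outlines mostly dilute real enrichment. Going from 1.1 to 2 would need a large, treatment-specific error, such as nearly half of the remaining cell mask being empty space, which a few overlays would reveal.

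Additive background does not cancel, and it pulls the ratio towards 1. If doxycycline raised reporter abundance, an unchanged distribution could look more localized. But for a true twofold enrichment to read as 1.1, about 90% of the untreated cytoplasmic signal would have to be background. You exclude near-background cells and have a no-reporter control, so that is unlikely. Doxycycline's own fluorescence is also a poor explanation, as it lies far from the Cy5 band.

The likeliest explanation is that doxycycline promotes recruitment of the reporter to the transport fusion, which forms foci either way. You have about twofold local enrichment with the drug and little without it. That fits a switch that binds RNA in the presence of doxycycline, such as a reverse Tet repressor, so confirm that this matches your construct, since the ordinary repressor would act the other way.

Next, I'd compare total Cy5 and exclusion rates between conditions, and confirm that the foci sit at the projection tips. Then test a reporter with a missing or mutated binding element, which should stay near 1 in both conditions, and run a dose response and washout to establish tunability and reversibility.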